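When is a second result worth almost nothing? Take resting cells recovering from DNA damage. Two stains for damage signals can fade together in certain mutants while the DNA stays broken, possibly because signaling is impaired. Both stains report one pathway, so you need a physical assay of the breaks.

Or take a bacterial plasmid missing from both an assembled genome and its assembly graph. It may still be in the raw reads, because both outputs come from one simplification process. Each time, a single failure produces two matching answers.

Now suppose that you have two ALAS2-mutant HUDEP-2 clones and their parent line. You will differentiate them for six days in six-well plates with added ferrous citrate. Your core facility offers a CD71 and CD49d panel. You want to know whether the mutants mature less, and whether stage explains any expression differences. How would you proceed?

That panel is your pair of stains, or your genome and graph: two reports exposed to one disturbance. You might hope that CD49d escapes, since it isn't a classical iron-regulated protein. But in these mutants both markers can drop while the cells remain less mature. Iron loading may be why; we don't know. You would get the ranking backwards.

So go to your equivalent of the raw reads, the cells themselves. Stain cytospins with May-Grünwald-Giemsa, hide the labels, and let size and nuclear condensation set the direction. Morphology is imperfect too, so differentiate some mutants with 1 mM 5-aminolevulinic acid to bypass the defect, and look for more heme and more mature forms. And for expression, skip marker sorting. Harvest the parent around day 4.5, checking that it looks no further along than your day-six mutants.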